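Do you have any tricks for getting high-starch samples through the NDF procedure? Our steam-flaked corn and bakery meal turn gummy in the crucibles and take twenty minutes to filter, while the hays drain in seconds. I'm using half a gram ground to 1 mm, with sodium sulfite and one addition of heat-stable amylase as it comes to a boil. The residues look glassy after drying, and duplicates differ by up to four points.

Add a second dose of amylase at filtration. Gummy, glassy residues point to leftover starch, and the enzyme doesn't survive long in boiling detergent.

Keep the first dose as boiling begins. After refluxing, filter through a preheated crucible, add about 30 mL of near-boiling water and 2 mL of working amylase solution, and let it stand for a minute before draining. Follow with at least two hot water soaks and two acetone soaks. Keep the vacuum gentle, since hard suction packs the gel into the frit.

If they still drag, try these in order:

- Check the enzyme. A drop of iodine on a spare, cooled, rinsed residue turns blue-black if starch remains, in which case use more amylase or a fresh bottle.
- Defat the bakery meal with three or four acetone soaks and air-dry before refluxing. It often contains around 10% fat, enough to interfere.
- Use a glass fiber mat or ashed sand as a filter aid, included in the tare and blanks. Ash and back-flush slow crucibles.
- For stubborn samples, soak overnight in 30 mL of 8 M urea with amylase before adding detergent.

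You should get filtration down to a few minutes and duplicates within about one point. Rerun the earlier samples, because retained starch will have inflated their NDF.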